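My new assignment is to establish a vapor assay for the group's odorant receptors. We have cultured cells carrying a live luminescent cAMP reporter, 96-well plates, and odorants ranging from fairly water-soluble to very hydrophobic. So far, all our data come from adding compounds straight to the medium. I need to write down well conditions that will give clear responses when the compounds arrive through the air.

A protocol dashed off from transport arguments would call for nearly drained wells and make good receptors look feeble. Those arguments assume that cells and reporter work equally well at any depth. In practice, I should expect about threefold less peak signal at 20 µL than at 50 µL, even with a hydrophobic odorant. Whether drying, osmotic stress or substrate loss is responsible remains unsettled.

I will therefore specify 50 µL, carefully matched across the plate. That advice has a narrow basis and the optimum could be higher, so I will try 10 µL increments on both sides, keeping the odorant-bearing cotton clear of the liquid.

Each volume gets its own unstimulated wells, whose signal I subtract at every time point. I will express the differences as percentages of the peak difference at 50 µL and compare peaks over at least three independent experiments. Fold changes could flatter dim wells. Parallel wells will get forskolin directly, at one final concentration. If that response also sinks in shallow wells, I will suspect the cells or reporter.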